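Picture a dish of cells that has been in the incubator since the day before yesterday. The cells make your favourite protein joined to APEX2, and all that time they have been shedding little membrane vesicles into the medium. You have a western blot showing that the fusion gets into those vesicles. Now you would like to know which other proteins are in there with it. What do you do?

Most people would pipette biotin-phenol and peroxide into the dish and collect vesicles afterwards. The cells light up, but the vesicle lane can be empty, enzyme and all. We suspect dilution, though the evidence is thin.

So remember to pellet first and label second. Draw off the medium, clear it, concentrate it tenfold, and bring the vesicles down with polymer. Give that intact pellet its own reaction, with half an hour in 500 micromolar biotin-phenol and one minute in one millimolar peroxide. Then quench, and look for a smear that disappears when you omit peroxide.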